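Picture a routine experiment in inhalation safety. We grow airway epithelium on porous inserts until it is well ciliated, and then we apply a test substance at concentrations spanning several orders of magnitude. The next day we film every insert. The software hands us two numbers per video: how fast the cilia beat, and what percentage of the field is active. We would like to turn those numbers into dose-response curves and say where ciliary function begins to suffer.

First establish which filmed inserts are still alive. Run a resazurin assay, and where low viability is backed by lactate dehydrogenase release, barrier collapse or cell loss in sections, report that insert as cytotoxic and omit it from both curves. Why not simply require enough active area? Because area and frequency come from the same flickering pixels, so they can mislead you together. In largely dead tissue, both can look substantial or even climb again, perhaps because debris moves. Your evidence of survival has to come from outside the video.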